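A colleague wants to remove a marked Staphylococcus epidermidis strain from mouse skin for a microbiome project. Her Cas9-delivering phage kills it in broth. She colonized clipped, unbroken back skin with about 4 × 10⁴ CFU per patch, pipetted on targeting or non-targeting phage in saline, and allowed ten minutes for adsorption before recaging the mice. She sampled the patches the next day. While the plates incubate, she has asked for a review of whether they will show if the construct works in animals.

If the two groups look alike, these plates cannot rule the construct out. Adsorption only starts the process, because each cell must then make Cas9 and its guide RNA, and killing takes hours. A little saline dries on skin in roughly 15 minutes, probably suppressing that expression. She should repeat the treatment in a hydrogel that keeps the patch moist.

1. Select a sterile, water-based gel free of antimicrobials. Check that the phage stays active in it and that the strain survives it.
2. Multiply the CFU present at treatment by the desired multiplicity of infection (MOI). At an MOI of 500, her patches need 2 × 10⁷ particles each, or 10 µL of stock at 2 × 10⁹ per mL.
3. Shortly before dosing, fold the stock into about 40 µL of gel. Make matching non-targeting and phage-free gels, since moisture alone can alter growth.
4. Under anesthesia, dispense with a positive-displacement pipette and coat the entire patch. Leave it wet, and let each mouse wake alone, away from loose bedding.
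5. Pilot how long the coating stays moist, and compare that with the time killing takes in broth. If it dries too soon or is groomed away, add more gel or a non-absorbent cover in all groups. Collect bacteria from the covers too.
6. Subtract the mean log₁₀ CFU for targeting gel from that for non-targeting gel to obtain the killing effect. Running both phages in saline alongside will show whether the vehicle matters.

Support for this approach comes from limited work on freshly applied S. aureus, so its value for S. epidermidis needs that saline comparison. Gel might also help by holding phage against the cells. Should killing still be absent, she should verify that the patches stayed moist before changing the guide or dose.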